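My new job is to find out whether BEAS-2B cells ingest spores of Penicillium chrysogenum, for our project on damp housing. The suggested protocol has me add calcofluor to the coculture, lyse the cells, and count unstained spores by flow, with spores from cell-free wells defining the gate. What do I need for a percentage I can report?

I need evidence of location. Aspergillus fumigatus conidia on these cells in serum mostly read calcofluor-negative while still outside, so cell-free gates exaggerate uptake. That isn't established for Penicillium, but I can't assume it is exempt.

I'll run parallel three-hour cocultures, one for flow and one with calcofluor-prelabeled spores for imaging. I'll fix the latter, outline membranes with fluorescent wheat germ agglutinin, and count the share of cell-associated spores enclosed in full-depth confocal stacks. If the dye-negative fraction is well above that share, I'll drop the flow assay and report the imaging.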